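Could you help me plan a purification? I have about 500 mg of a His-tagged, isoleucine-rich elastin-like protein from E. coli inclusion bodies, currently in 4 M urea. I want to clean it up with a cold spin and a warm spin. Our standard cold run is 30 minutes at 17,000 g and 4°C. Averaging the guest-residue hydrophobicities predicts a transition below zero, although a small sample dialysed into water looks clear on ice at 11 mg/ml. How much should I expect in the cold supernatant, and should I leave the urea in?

Take the urea out and try a much shorter cold spin. At 4 M, urea can hold off the transition to 50°C or beyond, leaving you nothing to collect on warming. Your calculation also hides the fact that aggregation can stretch over ten degrees or so. If it is only beginning at 4°C, most of your protein is recoverable.

First, precipitate the protein out of the urea. Around 0.4 M ammonium sulfate is a sensible start, but use the lowest amount that does the job. Take up the pellet in cold water at roughly 7.5 ml per gram.

Next, follow that solution by dynamic light scattering, going up from 0°C by 2°C at a time. Look for where growth starts and finishes, without trusting the absolute diameters. Your eyes can miss early aggregates. If aggregation is already complete at 4°C, a quick spin probably will not help.

Then comes the most important part. Spin small portions for times from 2 to 30 minutes, taking each one's temperature as it comes out. Run both fractions on a gel, scale the band intensities for dilution and volume, and divide the pellet amount by the total to get the loss. Use 2 minutes if that clears the contaminants, and extend only as needed.

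Your supernatant will hold 500 mg × (1 − loss). Pencil in 400 mg for a quick spin and roughly 325 mg for your standard one. These guides may not transfer to your construct, so trust your own gels over them.

Finally, give the supernatant 30 minutes at room temperature, centrifuge for 20 minutes at 25°C, and check the redissolved pellet by gel and A260/A280.

Nickel chromatography in urea is a fallback that should give comparable purity. Salting out alone keeps more product but leaves more contaminating protein and nucleic acid.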